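Can a result double while the thing of interest stays put? Cell biologists often divide the phosphorylated form of the enzyme GSK3β by its total amount. But the inhibitor CHIR99021 can, for unknown reasons, lower that total. Halve it, and the ratio doubles without any extra phosphorylated protein. Whenever a treatment reaches the yardstick, the yardstick's behaviour enters the answer.

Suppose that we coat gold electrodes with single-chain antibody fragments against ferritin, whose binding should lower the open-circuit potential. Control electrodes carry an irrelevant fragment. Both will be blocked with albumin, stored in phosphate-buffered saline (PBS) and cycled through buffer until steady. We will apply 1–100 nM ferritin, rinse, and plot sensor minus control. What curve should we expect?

Here too the yardstick receives the treatment, and subtraction passes on its changes as surely as division does. The control corresponds to total GSK3β, and protein exposure to the drug. Its steadiness will have been tested only in buffer. Should it rise with ferritin, the curve will fall too steeply, overstating sensitivity.

On nanobody-coated gold, albumin-blocked controls can indeed rise after touching proteins that then rinse away. The mechanism is unknown, so for antibody fragments this is a suspicion to test.

Expose spare controls to the whole ferritin range and to ferritin-free sample matrix, plotting their own shifts. If these exceed blank variability, try the treatment that suppresses the shift on nanobody surfaces: store all electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse. Adopt it if the controls flatten and the sensors still respond to ferritin.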